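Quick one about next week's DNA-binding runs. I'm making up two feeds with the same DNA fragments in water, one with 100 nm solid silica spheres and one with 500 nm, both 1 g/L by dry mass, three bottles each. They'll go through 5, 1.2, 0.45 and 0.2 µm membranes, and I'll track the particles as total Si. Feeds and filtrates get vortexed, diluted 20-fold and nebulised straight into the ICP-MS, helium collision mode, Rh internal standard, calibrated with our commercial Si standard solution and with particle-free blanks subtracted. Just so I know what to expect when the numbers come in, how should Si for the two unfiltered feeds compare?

Equal dry masses of solid silica contain essentially equal silicon, so the question is whether anything between bottle and detector treats the two sizes differently.

The main candidate is skipping digestion, since the nebuliser, spray chamber and plasma must handle intact spheres. A bias would arise if the larger ones were excluded from the fine aerosol or failed to vaporise fully. Both sizes, however, fit easily within the droplets of a few micrometres that reach the torch, and incomplete vaporisation of silica generally becomes important at around a micrometre or above. At 500 nm, I would expect any shortfall to be small. Rhodium would not correct for it, but there should be little to correct.

Waiting in the autosampler also lets particles settle. The 500 nm spheres fall at roughly 0.5 mm per hour, which is negligible for freshly vortexed tubes sampled well below the surface. DNA in water is unlikely to aggregate them, as both are negatively charged. If your diluent is acidic, it will reduce that charge, so vortex again if the tubes stand for long.

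Finally, glassware and the quartz torch contribute silicon, and nitrogen and carbon species interfere at mass 28. Your diluted feeds will contain about 23 mg/L Si, which should be far above that background with helium mode and blank subtraction, and the background is common to both sizes.

The two feeds should therefore read about the same, near 470 mg/L Si after correcting for dilution, or about 23 mg/L as measured, provided your calibration covers that range. Expect agreement within roughly 5–10%. Both may come in slightly below the theoretical value because dried silica retains some water and surface hydroxyls, but I would not expect a substantial difference due to size.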